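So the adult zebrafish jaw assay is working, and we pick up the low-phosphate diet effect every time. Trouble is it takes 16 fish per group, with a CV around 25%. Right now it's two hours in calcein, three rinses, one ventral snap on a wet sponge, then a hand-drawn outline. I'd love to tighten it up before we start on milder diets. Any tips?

My best bet is positioning, since a small tilt changes both the projected jaw area and its brightness. Cut a fish-shaped slot in the sponge or an agarose bed, keep the mouth closed, and average three shots, reseating between them.

Your outline probably also includes breeding tubercles, keratinized skin spikes whose dead caps take up calcein and shed periodically. Their share of the signal is uncertain, so map them in reflected light, exclude them and their glow, stained or not, and see if the CV falls.

Then image six fish three times each and outline each picture twice. If reseating changes the result, fix the mount. If outlines disagree, use a landmark-based region. If both are tight, the spread is staining or biology, so match fish by length and sex, and use each as its own baseline, with tubercles excluded.

Also use fresh, pH-adjusted calcein at a fixed volume per fish, add a timed 30-minute washout, lock the exposure, and subtract background. Reaching a 15% CV would cut 16 fish to about seven, though halving the effect roughly quadruples that.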